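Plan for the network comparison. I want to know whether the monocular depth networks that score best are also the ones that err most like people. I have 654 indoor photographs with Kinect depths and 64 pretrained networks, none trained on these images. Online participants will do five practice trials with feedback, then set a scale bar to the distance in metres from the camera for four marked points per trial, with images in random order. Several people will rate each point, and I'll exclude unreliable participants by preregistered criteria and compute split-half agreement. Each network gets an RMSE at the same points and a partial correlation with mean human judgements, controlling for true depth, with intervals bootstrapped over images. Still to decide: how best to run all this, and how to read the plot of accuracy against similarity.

Run it as planned, and plot one point per network, with RMSE on the horizontal axis and partial correlation on the vertical. A downward trend means that the more accurate networks err more like people. An upward trend means that they err less like people, and a hump means that similarity peaks at intermediate accuracy. A flat plot with narrow intervals means that accuracy says little about similarity.

The reading holds because controlling for true depth removes the agreement that comes simply from both being roughly right. Could Kinect error create similarity, given that it enters both sets of residuals? It would need to be comparable to the errors being correlated. At valid pixels it is roughly a few centimetres over most indoor distances, against likely errors of tens of centimetres for networks and people. Its contribution should be too small to shape the plot.

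For the run, choose points with valid Kinect readings away from object edges, and use separate photographs for practice. Keep the scale bar and instructions identical for everyone, and aim for about 20 ratings per point. Define distance the same way for people, networks and Kinect. Convert all network outputs to metres, fixing the alignment rule in advance for any that predict relative or inverse depth.

Apply the preregistered exclusions before looking at network results. Compute split-half agreement with true depth partialled out too, and apply the Spearman–Brown correction. The square root of that reliability gives an approximate ceiling for correlation with the full human mean.

In each bootstrap, resample whole images and use the same draw for all 64 networks, recomputing both axes and their Spearman correlation. Colour points by architecture and training set to show whether the trend also holds within families, and report the trend with its interval beside the plot.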